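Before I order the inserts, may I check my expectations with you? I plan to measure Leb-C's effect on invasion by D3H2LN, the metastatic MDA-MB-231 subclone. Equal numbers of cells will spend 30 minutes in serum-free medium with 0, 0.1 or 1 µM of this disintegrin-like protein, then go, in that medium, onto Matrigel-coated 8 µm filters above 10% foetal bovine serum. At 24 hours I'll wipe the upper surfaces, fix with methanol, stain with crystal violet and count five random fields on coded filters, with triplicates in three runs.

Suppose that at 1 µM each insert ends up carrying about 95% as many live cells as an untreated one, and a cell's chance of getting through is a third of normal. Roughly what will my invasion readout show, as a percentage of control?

Let's start with what we count under the filter, which is roughly the number of live cells available multiplied by each cell's chance of getting through. We can set both to one for the untreated insert and see how Leb-C changes each term.

We should ask whether reduced growth or survival could be masquerading as reduced invasion, since either would leave fewer cells to stain. To explain a fall to a third by itself, though, it would have to remove about two thirds of the cells. We have supposed a loss of only 5%, measured in the inserts themselves, so it shifts our answer by less than two percentage points. That will probably be smaller than the scatter between fields.

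We might also wonder whether a disintegrin-like protein weakens attachment to Matrigel, as opposed to slowing movement through it. That matters when we describe the mechanism, but any such effect is already included in our one-third chance of crossing, so we don't apply a second correction.

Now we multiply 0.95 by one third and get about 0.32. Your readout at 1 µM should be roughly 32% of control, or about 68% inhibition. If untreated filters average 150 cells per field, we would expect about 48 on treated ones. Correcting for live cell number would only bring us back to 33%, so the drop would almost entirely reflect reduced invasion, and you can order the inserts as planned.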